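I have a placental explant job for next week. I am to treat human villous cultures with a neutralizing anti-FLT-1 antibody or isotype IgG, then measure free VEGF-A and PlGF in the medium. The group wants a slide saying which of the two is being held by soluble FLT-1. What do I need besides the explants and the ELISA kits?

I need evidence that this antibody dislodges each ligand, or a flat reading could hide a bound pool. On preloaded mouse FLT-1-Fc, AF471 reduces VEGF-A signal but not PlGF-2 signal. Whether that PlGF-2 sits on receptor or plate is unsettled, and my human reagents need their own check.

I'll preload receptor-Fc and identically blocked Fc-only wells with each ligand, add antibody or isotype at my culture dose with ligand still present, wash, and subtract Fc-only signal. If most receptor-dependent signal goes, I'll interpret the medium. Otherwise, I'll try measuring complexes before excluding that ligand.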